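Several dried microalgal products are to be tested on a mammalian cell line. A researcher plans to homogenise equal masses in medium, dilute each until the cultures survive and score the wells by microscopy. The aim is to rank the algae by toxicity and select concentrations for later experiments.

1. What could distort this ranking? Washable material left by drying, suspected to be growth-medium salts, can make algae seem orders of magnitude more toxic.

2. How is that avoided? Rinse the unbroken biomass twice by gentle suspension in isotonic medium at 10% w/v and slow centrifugation. Only then homogenise it. Titrate against unrinsed extract and the rinses, checking protein and pigment for losses.

3. Can one product supply a correction for the rest? It cannot, because the effect varies too widely. Every powder needs rinsing before doses are chosen.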